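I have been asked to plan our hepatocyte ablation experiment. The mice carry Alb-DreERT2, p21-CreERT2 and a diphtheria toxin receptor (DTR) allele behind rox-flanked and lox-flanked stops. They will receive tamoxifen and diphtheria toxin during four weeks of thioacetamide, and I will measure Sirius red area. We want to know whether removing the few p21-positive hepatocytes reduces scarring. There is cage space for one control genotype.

My first instinct is to drop Alb-DreERT2 and keep the p21 knock-in matched. But Dre leaves nearly every hepatocyte behind just one stop. If that stop leaks, weeks of toxin could scar the liver without Cre, masking any benefit against Dre-negative controls. So I will use Alb-DreERT2;DTR littermates lacking Cre, with identical tamoxifen, toxin and thioacetamide, and report the unmatched p21 driver. Evidence for this leak is thin, so I will first check collagen in tamoxifen-treated mice of that genotype, with and without toxin, omitting thioacetamide.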